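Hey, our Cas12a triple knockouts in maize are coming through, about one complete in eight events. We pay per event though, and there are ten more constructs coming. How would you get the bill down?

I'd buy fewer events and finish the knockouts by breeding. At one in eight, you need about 17 events for a 90% chance of one complete T0. However, any plant with a heritable knockout allele at all three genes will do, and genotyping seedlings is cheap.

Rescore your existing events on that basis. If half qualify, four or five events per construct give you about a 95% chance of at least one, and seven or eight will usually give two independent lines. With unlinked genes, selfing gives one triple in 4, 16 or 64 when one, two or three loci are still heterozygous. This adds little time if you already need a generation to remove the T-DNA. Alternatively, keep Cas12a for another generation, since it can continue editing.

Before ordering all ten, I'd also try to raise the rate, in this order:

- Find out whether one target usually holds you back, because the weakest guide caps the result. Test two or three guides per new gene in protoplasts against a proven one, and include the best two. Check the targets against your transformation line's sequence.
- If all sites are mediocre, try giving each guide its own hammerhead and HDV ribozymes, in tandem under a Ubi promoter separate from Cas12a's. Although Cas12a can process a plain array, these two features together can give many more complete knockouts in rice. The benefit varies between setups and may not carry over to maize, so check it against your current design with the same spacers. Also move to an intron-containing LbCas12a D156R under maize Ubi, if you aren't using it already.
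- Ask whether the facility can keep cultures at about 28 to 30°C or trial a brief warmer spell, since Cas12a works better warm.
- If many events have no edits at all, suspect truncated or silent T-DNAs, and negotiate to pay only for events that are PCR-positive for both nuclease and guides.

Send two improved constructs first, and ask for small batches with the option to stop once you have your lines. A volume price for all ten is worth requesting too. If any constructs share targets, one larger construct followed by a backcross can yield several combinations and save whole transformations.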